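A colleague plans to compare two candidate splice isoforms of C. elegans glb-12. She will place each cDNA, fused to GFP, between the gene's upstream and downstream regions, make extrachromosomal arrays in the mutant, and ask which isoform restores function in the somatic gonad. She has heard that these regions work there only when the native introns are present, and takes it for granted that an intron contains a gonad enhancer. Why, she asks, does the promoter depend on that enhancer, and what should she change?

She has the effect right. On arrays, the glb-12 flanks need the native introns to drive somatic gonad expression. Her cDNAs lack them, so she could dismiss both isoforms as inactive without having expressed either in that tissue.

Her enhancer, however, is a hypothesis. Injected molecules join into arrays, which could bring an intronic enhancer close to the promoter even when it arrives on separate DNA. But added fragments might instead alter an array's copy number or makeup enough to reveal faint expression. Seeing the signal return would not distinguish these accounts.

She can proceed without settling the matter, since supplying the introns separately gives working lines. Cloning them back in might serve equally well, but co-injection lets her leave both cDNA constructs as they are.

First, she should amplify three short products from genomic DNA, one for intron 1, one spanning introns 2 and 3, and one for intron 4. Next, she should prepare each isoform construct as a linear PCR product and mix it at 25 ng/µL with her marker and 2 ng/µL of each fragment. This keeps the fragments within 2–6 ng/µL both singly and together. Any synthetic introns in her GFP may or may not substitute, so they are no reason to omit the native ones.

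Before scoring rescue, she should also inject each construct without fragments, making up the difference with filler DNA. For every mix, she should examine the somatic gonad for GFP in about ten animals from each of three lines. The injection marker tells her only that an animal carries an array.

My recommendation is to keep both constructs, give them identical intron supplements, and compare rescue only among lines with visible gonad expression.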